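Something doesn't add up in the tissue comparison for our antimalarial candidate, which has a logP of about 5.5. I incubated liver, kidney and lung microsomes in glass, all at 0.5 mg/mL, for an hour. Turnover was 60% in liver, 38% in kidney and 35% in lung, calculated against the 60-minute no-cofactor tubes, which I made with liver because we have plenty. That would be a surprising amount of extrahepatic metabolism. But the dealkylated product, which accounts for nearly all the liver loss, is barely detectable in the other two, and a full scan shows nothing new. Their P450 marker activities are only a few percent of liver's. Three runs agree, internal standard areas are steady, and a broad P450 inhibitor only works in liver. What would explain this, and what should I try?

The liver-only control is the likeliest explanation. Non-metabolic loss of a compound this hydrophobic can differ between preparations by enough to create all your apparent kidney and lung turnover, even in glass at equal protein. The mechanism is uncertain, but your compound probably partitions between membranes and glass, and equal protein doesn't mean equal lipid. If liver microsomes hold more in suspension, kidney and lung will give lower recovery, which your calculation counts as turnover. That fits the missing product and the ineffective inhibitor. An internal standard added at the quench wouldn't reveal the earlier loss.

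Run each tissue with and without NADPH at zero and 60 minutes, alongside a microsome-free blank. Use individual tubes and quench each whole incubation with three or four volumes of acetonitrile, mixing well to recover material from the walls. Also run a set by your current method, rinsing the emptied tubes with solvent and assaying the rinse. If I'm right, kidney and lung will show the same apparent loss without NADPH, and their turnover will largely vanish against their own controls.

If recovery is low even at time zero with whole-tube quenching, suspect incomplete extraction or ion suppression that your internal standard doesn't track. Spiking blank extracts from each tissue will separate those. Cofactor-independent metabolism, such as hydrolysis, is less likely given the clean scan, but check heat-inactivated microsomes if a time-dependent loss persists.

Your liver result should stand, since its control was matched. For kidney and lung, use product formation to put a lower bound on the real turnover, and compare rates only while product rises linearly. Don't report the current percentages, even provisionally.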